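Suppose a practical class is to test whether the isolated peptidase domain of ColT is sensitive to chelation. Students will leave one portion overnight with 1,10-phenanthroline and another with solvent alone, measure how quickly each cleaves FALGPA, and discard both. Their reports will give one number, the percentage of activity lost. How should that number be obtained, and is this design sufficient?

Start with what produces the signal. Cleaving FALGPA lowers its absorbance, so the initial downward slope, corrected for an enzyme-free blank, is proportional to activity. Call the control slope c and the treated slope t. With equal protein, substrate and solvent, the proportionality constant cancels, leaving t/c as the surviving fraction. Therefore:

Percentage lost = 100 × (1 − t/c).

Chelator choice becomes a problem when an argument needs a third slope, measured after metals are returned. For this domain, zinc with calcium restores activity following overnight EDTA but fails following phenanthroline. Labs differ on that outcome, so anyone needing recovery should check the two side by side.

Here, however, the portions are discarded after the inhibition reading. No recovery term enters the formula, and the percentage is the same whether or not the loss could have been reversed. Both chelators lower this domain's activity, and a reproducible partial drop answers the class's question.

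Use phenanthroline as planned, run replicates, and report the percentage lost against the solvent control.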